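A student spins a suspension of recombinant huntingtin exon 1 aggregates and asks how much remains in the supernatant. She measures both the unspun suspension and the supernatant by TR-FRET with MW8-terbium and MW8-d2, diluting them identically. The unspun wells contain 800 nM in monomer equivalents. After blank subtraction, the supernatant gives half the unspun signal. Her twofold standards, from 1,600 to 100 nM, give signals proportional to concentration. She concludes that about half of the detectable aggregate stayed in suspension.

Question 1. When would a reading from this assay say little about the amount of aggregate?

Answer. It would say little if the sample had been diluted to a few nanomolar, as people often do to avoid antigen excess. MW8/MW8 TR-FRET has a floor of roughly 40 nM, so both full and depleted samples would then resemble buffer. The floor is only loosely established, which makes a local dilution series useful.

Question 2. Does that concern apply to her wells?

Answer. It does not. She started at 800 nM, and half the signal corresponds to about 400 nM, some ten times the expected floor. Both values lie within her proportional standards, so there is also no sign of a hook in this range. She has no reason to change the concentration or move to the more sensitive electrochemiluminescence format.

Question 3. How should she calculate and report the result?

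Answer. She should use the ordinary calculation, dividing the blank-subtracted 665/615 nm ratio of the supernatant by that of the unspun suspension. Her conclusion stands, and she can report about 50% remaining, with the variation among replicate spins.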